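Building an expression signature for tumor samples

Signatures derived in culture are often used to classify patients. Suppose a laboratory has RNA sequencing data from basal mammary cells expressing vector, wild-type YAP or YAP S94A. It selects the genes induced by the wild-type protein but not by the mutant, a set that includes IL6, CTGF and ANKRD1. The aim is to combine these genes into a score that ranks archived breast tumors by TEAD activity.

Choose the signature genes by depleting TEAD in cells that express wild-type YAP. The mutant comparison identifies only genes that need the region around serine 94, which also supports association with serum response factor (SRF). IL6 can fail to respond to S94A and yet rise when TEAD is removed, so including it could push the score in the wrong direction.

Identify the expressed TEAD paralogs and silence them together. Sequence vector and wild-type YAP cells with both control and TEAD shRNA. Proceed only if CYR61 and ANKRD1 decline. CTGF is an unsuitable check because it responds to both factors. For each clearly induced gene, calculate:

R = (YAP − vector with TEAD shRNA) / (YAP − vector with control shRNA)

Keep genes with R near zero, provided the cells are healthy and a shifted baseline does not explain the value. Exclude those near or above one. Treat intermediate genes as partly dependent or unresolved.

Many YAP targets will pass. Evidence for the SRF route is limited to basal-type mammary cells, so let each gene's own response decide.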